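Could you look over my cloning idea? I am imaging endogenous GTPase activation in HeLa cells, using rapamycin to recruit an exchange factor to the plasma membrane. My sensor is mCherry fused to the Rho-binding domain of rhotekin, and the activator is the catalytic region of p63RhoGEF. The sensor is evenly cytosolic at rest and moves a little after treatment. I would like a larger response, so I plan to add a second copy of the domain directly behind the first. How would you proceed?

Build the tandem as you propose. Direct repetition causes trouble with the Cdc42-binding CRIB domain of WASp, where two adjacent copies can place a sensor on the membrane before stimulation. Your domain comes from rhotekin, for which repetition does improve relocation, so you have no need to separate the copies or change the tag. Then validate it in the ordinary way.

1. Express the tandem and your current sensor in parallel dishes, each with the recruitment components and a membrane marker. Use a weak promoter and choose similarly dim cells, because a large unbound pool masks the fraction that moves.

2. Record a few baseline frames, including a dish with free mCherry as your routine cytosolic reference. Keep the acquisition settings the same throughout.

3. Add rapamycin to recruit p63RhoGEF, and keep imaging for about five minutes.

4. Draw a cytosolic region in each cell, away from the nucleus and the edge. Subtract background and calculate depletion as 100 × (1 − after/before). Compare the two sensors on this value, and do not expect the cytosol to empty.

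5. Verify that the membrane-to-cytosol ratio goes up. Rho activation can make cells contract, so consult the membrane marker to make sure a change in shape is not producing the signal.

6. Recruit a Rac activator and a Cdc42 activator in separate dishes. A Rho-selective sensor should stay where it is.

7. Test binding to constitutively active RhoA, Rac1 and Cdc42 anchored in the nucleus. If the tandem is excluded from the nucleus, anchor them on mitochondria. Do not assume that it distinguishes RhoA from its closest relatives.

Adopt the tandem once it shows a larger, selective response, and repeat the baseline and response measurements if you later change its linker, its tag or the cell line.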